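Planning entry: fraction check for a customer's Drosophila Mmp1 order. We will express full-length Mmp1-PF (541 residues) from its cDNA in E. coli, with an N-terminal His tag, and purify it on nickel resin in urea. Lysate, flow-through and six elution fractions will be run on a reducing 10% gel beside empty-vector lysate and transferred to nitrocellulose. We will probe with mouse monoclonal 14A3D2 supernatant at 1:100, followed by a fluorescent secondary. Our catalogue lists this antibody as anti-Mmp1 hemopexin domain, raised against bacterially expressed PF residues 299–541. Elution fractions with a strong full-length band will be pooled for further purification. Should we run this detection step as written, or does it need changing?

It helps to begin by comparing the protein that made the antibody with the protein that will sit on the membrane. The immunogen was residues 299–541 of isoform PF, and the construct is all 541 residues of that same isoform, so it contains everything the antibody was raised against. Mmp1 isoforms differ towards the C terminus, which could matter for another order, but there is no mismatch here. Both proteins also come from bacteria, so recognition should not depend on a modification that only fly cells add.

Next, think about what happens to the sample along the way. Urea, SDS and reducing agent will unfold the hemopexin domain, and an antibody that needed the folded shape would then miss it in every lane. Nothing stated points to that, however, and a bacterially made fragment commonly yields antibodies that work on blots. Such a failure would also be obvious, because even the expressing lysate would be blank, and nobody would pool the wrong tubes because of it.

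The expressing and empty-vector lysates share their host proteins, so a bacterial band that reacts with either antibody should appear in both. Nickel resin can concentrate some host proteins, but one would also have to cross-react and run near 60 kDa to mislead us, which is unlikely.

Broken or unfinished Mmp1 is the more realistic contaminant. The resin holds the N-terminal tag, while the antibody reads the C-terminal portion, so short tagged fragments may go unseen. That would matter if we were certifying purity, but we are only locating full-length protein for further purification. A 10% gel separates it well from substantially shorter pieces, and 1:100 is a reasonable dilution for supernatant against an overexpressed target.

Run the detection step as written, and pool the fractions with a strong band at the full-length size. I am confident that this antibody suits the construct and the purpose.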